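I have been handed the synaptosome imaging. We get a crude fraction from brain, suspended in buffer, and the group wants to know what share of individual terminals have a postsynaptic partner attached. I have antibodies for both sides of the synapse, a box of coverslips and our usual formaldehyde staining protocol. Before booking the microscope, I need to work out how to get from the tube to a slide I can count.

I must change the fixative, because formaldehyde clumps suspended synaptosomes even when it is brief, cold and quenched. I would be counting unrelated particles as partners. I will use 2–2.5 mM ethylene glycol bis(succinimidyl succinate), or EGS, in PBS for 10 minutes, then quench with glycine. The particles are negatively charged, so they will attach to polylysine glass without spinning or crosslinking to it. Unfixed material aggregates too, so I will minimize pelleting and waiting. Before believing any pairs, I will process separately dyed aliquots together and look for two-colored particles.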